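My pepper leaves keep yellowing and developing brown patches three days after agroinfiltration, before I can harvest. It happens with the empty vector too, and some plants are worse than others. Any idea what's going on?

Most likely the pepper is mounting a defence response to the Agrobacterium itself. It is much less tolerant than Nicotiana benthamiana, and damage with the empty vector clears your insert.

I'd first lower the dose and harvest earlier. Try a total OD600 of 0.1 to 0.3, counting every strain in the mix, and sample at 40 to 48 hours, when there is often enough expression. Use a fresh overnight culture, wash it once, and resuspend in 10 mM MES pH 5.6, 10 mM MgCl2 and 150 µM acetosyringone. Strain matters too, so compare GV3101 with another, such as EHA105 or LBA4404.

Plant condition is the next suspect, and could explain why some suffer more. Use young, just expanded leaves on evenly watered plants with four to six true leaves. Let the patches dry before covering them, and keep the plants at 22 to 24°C in moderate light. If your seed is mixed or segregating, sensitivity may also be genetic.

Injection injury is the third possibility, especially if browning starts as a ring where the syringe sat. Make a tiny nick on the underside and press gently, a few hours into the light period when the stomata are open. Finally, if your empty vector or mix carries P19 or viral sequences, these can trigger necrosis in some hosts.

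One small test will separate these. On five or six plants, infiltrate patches with buffer alone, Agrobacterium without the binary vector, and your empty vector at OD600 0.1, 0.3 and 0.6. Damage from buffer points to technique or the buffer itself, damage from both kinds of bacteria points to a defence response, and damage only with the vector points to something it carries. Run a reporter at the same doses so you can choose the lowest that gives a usable signal.

If everything still browns, try another cultivar, or use N. benthamiana if the experiment doesn't require pepper.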